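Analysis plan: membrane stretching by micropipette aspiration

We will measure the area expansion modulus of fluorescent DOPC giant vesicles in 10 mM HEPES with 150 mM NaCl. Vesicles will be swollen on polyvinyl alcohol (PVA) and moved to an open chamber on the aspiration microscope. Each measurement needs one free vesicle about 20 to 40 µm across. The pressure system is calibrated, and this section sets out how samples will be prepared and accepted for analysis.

We will deposit a sparse lipid film and harvest it by gentle pipetting, with no tapping at any stage. At this salt concentration, vesicles tend to swell as crowded hemispheres attached to the PVA. Tapping, which frees single spheres in low salt, would release packed clusters that cannot be aspirated individually. Sonication is also excluded, since even seconds of it give smaller vesicles with internal tubules and attached debris.

Preparation. Plasma-cleaned glass will be spin coated with 5% PVA of molecular weight about 145,000 and dried at 50°C for 30 minutes. Labeled lipid will be spread uniformly at about 1.3 µg/cm², which is 5 µl of a 1 mg/ml solution over a 22 mm circle. If the area changes, the volume in µl will be 1.3 times the area in cm², divided by the concentration in mg/ml. After at least two hours under vacuum, the film will swell in 1 ml of buffer for about an hour at room temperature.

Collection. We will focus on the film and then a few micrometers higher, recording whether we see crowded domes or separate spheres. We will then gently pipette 200 µl of buffer up and down just above the surface. A cut tip will carry the suspension to a chamber pretreated for five minutes with 3 mg/ml beta-casein to prevent bursting.

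Acceptance. Preparations will be judged after transfer, when they should contain single vesicles of roughly 10 to 100 µm without visible defects. Only single, clean vesicles will enter the modulus analysis. Bunches of touching rings will prompt a lower lipid load and better protection from knocks. Small or tubulated vesicles will prompt gentler handling.

Limits. The load is a starting value based on qualitative DOPC imaging, so we will record our own counts of single, clustered and defective vesicles. Any extension to other lipids will begin with parallel tapped and pipetted chambers.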